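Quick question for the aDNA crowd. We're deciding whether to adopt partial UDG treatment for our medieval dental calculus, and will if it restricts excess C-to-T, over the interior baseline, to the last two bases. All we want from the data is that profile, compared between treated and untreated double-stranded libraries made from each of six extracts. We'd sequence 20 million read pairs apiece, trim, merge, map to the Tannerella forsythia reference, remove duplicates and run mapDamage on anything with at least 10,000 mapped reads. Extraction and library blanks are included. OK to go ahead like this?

Ten thousand mapped reads is 0.05% of 20 million pairs. Tannerella forsythia is common in medieval calculus and often well above that share, so even with losses to merging and duplicate removal, most libraries should qualify. An occasional poor extract would still leave several pairs to compare.

Is that threshold enough to see the shape you care about? It gives roughly two thousand or more reference cytosines at each read position. With a background mismatch rate near 1%, sampling error is about 0.2 percentage points per position. Untreated medieval DNA should typically show several percent damage or more at the ends, declining gradually inward, so a meaningful tail at the third base and beyond would be visible, especially across six extracts.

Could related oral bacteria mapping to the reference mislead you? They and strain differences will add mismatches, but mostly along the whole read. Your criterion is excess over the interior baseline, which absorbs that contribution, and both libraries in each pair draw on the same community. Mapping can lose some heavily damaged reads, but that should mainly lower the amplitude without making a gradual decline look like a two-base cutoff.

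What about damage that UDG cannot remove? Deaminated methylcytosine becomes thymine and survives treatment, which matters at mammalian CpG sites. A bacterial reference largely avoids that complication, and the profile directly measures the enzyme's performance on the kind of DNA that dominates calculus.

Might a clean treated profile simply mean there was little damage to begin with? The untreated library from the same extract answers that, while the blanks address laboratory contamination. Double-stranded preparation is also appropriate, giving the familiar C-to-T signal at the 5′ end and its G-to-A counterpart at the 3′ end. Ordinary adapter trimming and merging preserve those ends.

Since you want only this profile, broader taxonomic analysis or deeper sequencing would be unlikely to change the decision. Yes, go ahead as planned.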